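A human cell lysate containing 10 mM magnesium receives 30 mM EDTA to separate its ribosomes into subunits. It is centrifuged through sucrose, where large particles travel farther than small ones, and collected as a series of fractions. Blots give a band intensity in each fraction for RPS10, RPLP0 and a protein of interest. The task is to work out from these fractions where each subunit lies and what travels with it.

First measure 18S and 28S rRNA across the gradient, because these define the subunits. A band is the sum of bound and released protein, so it maps a subunit only when release is small. EDTA loosens rRNA and breaks that condition: RPLP0 partly detaches, while RPS10 apparently detaches almost completely and remains on top.

If a lane gives signal S from a proportion p of its fraction, that fraction holds S/p. Hence release = sum of S/p in light fractions lacking the matching rRNA ÷ sum of S/p in all fractions. Calculate this before trusting a marker, since existing evidence is qualitative and narrow.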